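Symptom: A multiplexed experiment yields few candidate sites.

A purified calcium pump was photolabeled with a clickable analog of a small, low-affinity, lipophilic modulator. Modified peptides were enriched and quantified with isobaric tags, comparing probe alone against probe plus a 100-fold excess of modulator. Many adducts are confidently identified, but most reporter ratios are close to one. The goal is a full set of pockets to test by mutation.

The standard analysis keeps only peptides that pass a competition-ratio cutoff, which can discard real pockets. A weak modulator may fail to displace a tighter probe, or both may bind together, whatever the readout.

To correct this, relabel unchanged peptides as unresolved. Assign reporter channels to a probe series, for example 3, 10, 30 and 100 μM, with equal protein input. Enrichment removes the unmodified peptides, so compare the shape of each adduct's intensity curve. Use other channels for replicate competition at the lowest quantifiable dose.

Rank early-saturating, competed sites highest and nonsaturating sites lowest. Hold reproducible, early-saturating, uncompeted sites between them, and advance those backed by structural, simulation or activity data. Locate each pocket by docking both ligands in the modulator-bound state, allowing roughly 5–11 Å from the modified residue.

To verify the choices, assay lining mutants for basal pumping and modulation, returning to the middle group if modulation persists. Direct evidence that cutoffs lose real sites is sparse, and some retained peptides will reflect only the probe.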